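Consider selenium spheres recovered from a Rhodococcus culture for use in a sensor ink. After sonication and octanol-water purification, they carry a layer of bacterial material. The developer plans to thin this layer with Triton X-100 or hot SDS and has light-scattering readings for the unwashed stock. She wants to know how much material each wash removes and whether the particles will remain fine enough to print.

Begin with what produces a size reading. Light scattering measures a diffusion coefficient D, giving diameter d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Spheres that stick together diffuse slowly and read large.

Sticking depends on surface forces, which total cap mass does not fix. Disturbing a few stabilizing molecules could promote it, while replacing much loose material with charged detergent might not. This unproven explanation would account for Triton removing less of the lipid-rich cap than boiling SDS while sometimes aggregating particles more. It cannot predict SDS behavior, which varies inexplicably, even within a strain, from constant diameter to incremental growth with cap loss. There are thus two unknowns, requiring two sets of measurements.

1. Change requires a baseline. Split three independent batches into untreated, 2% Triton (27°C, 20 minutes) and 10% SDS (boiled 0, 10 and 30 minutes) portions. Water-wash each twice and measure in triplicate.
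2. Detached material is no longer cap, so pellet, resuspend and assay the supernatant apart.
3. Some carbohydrate resists stripping, so apply phenol-sulfuric acid directly to particles (490 nm), with standards background-matched using chemically made selenium nanoparticles.
4. Protein binds Coomassie, so spot particles on filter paper, methanol-rinse, stain, destain and read eluted dye against albumin (595 nm).
5. Lipid dissolves in 2:1 chloroform:methanol, so assay that extract by sulfo-phospho-vanillin against oleic acid (540 nm). Saturated fatty acids escape detection.
6. Recovery varies, so divide by dry particle mass. Then treated/untreated is the fraction retained, and 1 − treated/untreated is the fraction removed.
7. Aggregation remains unknown, so measure diameter, polydispersity and zeta potential in water. Large clusters dominate scattering, so verify across several electron microscopy fields.

This sizing assumes spheres. Because laboratories' findings are mixed, verify the detergent order on the actual ink stock.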